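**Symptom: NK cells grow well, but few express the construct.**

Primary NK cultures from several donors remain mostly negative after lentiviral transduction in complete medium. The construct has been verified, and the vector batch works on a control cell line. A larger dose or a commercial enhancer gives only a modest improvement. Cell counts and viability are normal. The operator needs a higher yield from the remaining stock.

**Likely cause.** This pattern develops when the envelope's receptor is scarce, or when a suitable vector is applied in medium that is too thin. Normal medium measures about 0.8 centipoise (cP), and the optimum is near 3 cP. Adding vector corrects neither problem. With a suitable envelope, correcting viscosity can give about five to eight times the transduction.

**Remedy**

1. Identify the envelope. NK cells display abundant receptors for baboon endogenous virus (BaEV) envelope but few for VSV-G. Switch to BaEV before proceeding.
2. Determine the titre on NK cells. HEK293T values underestimate BaEV and overestimate VSV-G.
3. Dissolve methylcellulose of about 56 kDa at 3% in basal medium. Time water and 0.1–0.8% dilutions in a capillary viscometer at 37°C. Multiply each sample-to-water time ratio by 0.69 to estimate cP.
4. Find the concentration for 3 cP on a graph of log viscosity against concentration. A percentage borrowed from another polymer grade may miss the peak, and excess thickness lowers transduction.
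5. Calculate stock volume as final volume × desired concentration / stock concentration. If your calibration called for 0.45%, for example, you would use 30 µL of stock and 170 µL of everything else, including cells and vector.
6. Mix 100,000 week-expanded cells with vector, medium, stock and 100 U/mL IL-2 in 200 µL per well of a 96-well plate. Discontinue the enhancer, which is weaker alone and redundant here.
7. Incubate for 24 hours, wash using warm medium, and return to culture. A 48-hour exposure is no better.

**Verification.** In your intended vessel, test each donor unthickened and at viscosities bracketing 3 cP. Reduce the vector stepwise to expose gains masked by saturation. Record viability, positive fraction and absolute viable positive cells at about nine days, since earlier signals include pseudotransduction. Check target killing too.

**If the problem persists.** Measure the final mixture's viscosity and the cells' receptor expression.

**Limits.** Toxicity has not been apparent, but experience covers few donors. Clinical-scale, closed-system and in vivo performance are untested, and an advantage over spinoculation is unproven.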